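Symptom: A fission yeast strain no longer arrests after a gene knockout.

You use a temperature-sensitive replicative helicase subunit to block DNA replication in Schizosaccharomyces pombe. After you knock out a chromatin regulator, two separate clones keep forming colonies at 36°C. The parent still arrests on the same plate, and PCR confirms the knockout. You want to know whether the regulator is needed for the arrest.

Possible cause: The clones may have recovered the helicase subunit. Replication mutants can be mutagenic, and slow growth enriches suppressed cells. Remaking the knockout repeats that selection, so concordant clones do not settle the matter.

First check: Start wild-type, parental and both knockout cultures at 25°C. Move them to 36°C for long enough to deplete the subunit in the parent, using a time course if necessary. Immunoblot for it and normalize to a loading control.

If the subunit is restored: These clones cannot show how cells respond to its loss. Assign no role in arrest yet. Backcross, complement the knockout and sequence the helicase allele to distinguish an acquired mutation from an effect of the knockout on abundance.

If it remains depleted: A bypass or activity-restoring suppressor is still possible. Require that growth track the knockout in fresh tetrads, disappear on complementation, and recur when another dedicated pathway member is removed.

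If it never declines in the parent: The protein may be stable but inactive, so let the genetics decide.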